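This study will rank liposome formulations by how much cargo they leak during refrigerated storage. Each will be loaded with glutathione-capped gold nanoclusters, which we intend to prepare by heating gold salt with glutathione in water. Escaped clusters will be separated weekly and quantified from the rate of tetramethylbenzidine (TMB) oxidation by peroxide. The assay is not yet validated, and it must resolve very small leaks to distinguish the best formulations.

All leakage estimates will use clusters grown at pH 10, with NaOH added before heating. Unadjusted growth, near pH 2, gives roughly one-thirtieth of the catalytic activity despite similar mass and ligand content, so small leaks could be indistinguishable from blanks. The advantage, although unexplained, persists after release from liposomes. Because neutral conditions reduce activity, initial rates will be read at 652 nm at pH 3 with 1 M H₂O₂. We will rank formulations by their blank-corrected rate divided by that of a fully lysed aliquot.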